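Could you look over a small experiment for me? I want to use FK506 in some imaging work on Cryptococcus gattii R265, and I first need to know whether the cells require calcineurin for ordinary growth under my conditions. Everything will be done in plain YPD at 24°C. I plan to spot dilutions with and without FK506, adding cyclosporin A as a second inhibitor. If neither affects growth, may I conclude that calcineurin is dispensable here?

Yes, you may. The time to distrust a weak drug response in R265 is when you are asking about growth at 37°C. On agar at that temperature, deleting the calcineurin catalytic subunit does more damage than FK506 and, less clearly, more than cyclosporin A. That question calls for deletion mutants, tested on plates and in liquid.

Your cells stay at 24°C in plain YPD, where R265 calcineurin deletion mutants grow normally. The drugs and the genetics give the same answer, so there is no hidden growth requirement for the inhibitors to miss.

Prepare a fivefold dilution series from a fresh culture. Spot it on YPD containing vehicle alone, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Incubate the plates together for 48 hours, then compare colony size and the last dilution that grows.

If the plates look alike, write that calcineurin is dispensable for growth in plain YPD at 24°C. Go ahead with the drug plates as you planned, without building any mutants.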